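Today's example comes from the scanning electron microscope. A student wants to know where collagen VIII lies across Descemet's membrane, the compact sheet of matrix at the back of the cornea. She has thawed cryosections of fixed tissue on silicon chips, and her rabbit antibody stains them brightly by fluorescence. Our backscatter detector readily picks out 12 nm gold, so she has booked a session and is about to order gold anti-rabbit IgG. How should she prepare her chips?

She should order for three layers: her rabbit primary, unconjugated goat anti-rabbit IgG as a bridge, and 12 nm gold anti-goat IgG. Whatever detector you use, it sees only gold that has bound. In cross-linked matrix, a gold secondary can bind very sparsely despite bright fluorescence, probably because it is too bulky to get in. A plain antibody may reach buried primaries and give the gold more sites within reach.

She refixes, quenches with glycine, and blocks overnight in 2% IgG-free BSA. Goat serum is out, since her gold would bind it. The primary goes on overnight at 4°C. At room temperature, she then tries the bridge for two to three hours at her fluorescent secondary's concentration, followed by gold at about 1:15 for two hours. She washes after each layer and finishes in 2% glutaraldehyde.

Evidence for the gain is narrow, so she should compare counts with two-layer, no-primary and no-bridge chips. The bridge adds up to roughly 10–15 nm of displacement, which hardly matters across a sheet micrometers thick.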